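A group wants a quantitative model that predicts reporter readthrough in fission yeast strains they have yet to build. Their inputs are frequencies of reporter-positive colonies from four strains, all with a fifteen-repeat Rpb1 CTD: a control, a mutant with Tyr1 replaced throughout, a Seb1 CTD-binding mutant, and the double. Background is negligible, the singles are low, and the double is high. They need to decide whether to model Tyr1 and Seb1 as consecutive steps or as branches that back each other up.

Let the single mutations cause failure with probabilities a and b. If they act independently, a colony escapes both with probability (1 − a)(1 − b), giving a failure frequency of a + b − ab. If both disable the same route, the weaker adds little, giving about max(a, b). A large excess suggests backup branches.

However, every frequency here is conditional on length L. Write the double's frequency as d(L). The group measured d(15), whereas normal wiring concerns the native d(29). A normal control constrains only the background. Even showing that a(15) equals a(29) would leave d(29) undetermined, because length may matter only when both other defects are present. Shortening is therefore a third mutation, and d(29) must be measured.

Integrate a fully substituted 29-repeat array at the endogenous locus, measure all eight length, site and partner combinations, and test both predictions at each length with replicate uncertainty. Native-length epistasis supports modeling one route. Persistent synergy favors branches, although partial-function alleles in one route can also produce it. How often length changes the answer is unknown.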